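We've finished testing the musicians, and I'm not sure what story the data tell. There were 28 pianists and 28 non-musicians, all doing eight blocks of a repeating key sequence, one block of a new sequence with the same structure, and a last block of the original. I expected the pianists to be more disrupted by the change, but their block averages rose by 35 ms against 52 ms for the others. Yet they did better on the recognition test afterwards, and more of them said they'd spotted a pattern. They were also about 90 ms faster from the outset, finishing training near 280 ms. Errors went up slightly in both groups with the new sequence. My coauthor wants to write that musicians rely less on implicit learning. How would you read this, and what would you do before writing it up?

I'd read this as both groups learning the sequence, with the pianists gaining more explicit knowledge. It doesn't show that they rely less on implicit learning, because the slowing reflects both kinds of knowledge, and better recognition doesn't imply less of the implicit kind.

First check that 35 and 52 ms reliably differ, using the group by block interaction and comparing the new block with the average of its two neighbours. Then I'd work through these explanations.

- The pianists may have adapted faster during the test block. Assuming it looped, predictions can shift within two or three cycles, so people who spot patterns quickly could be badly disrupted at first, then recover enough to shrink their average. Plot each cycle by group. Score initial cost as the first two cycles, skipping the first two trials, minus the end of training. Score adaptation as early minus late cycles, less the same difference in block eight. An equal or larger initial cost followed by faster adaptation would support this, whereas a smaller cost from the first cycle would count against it. Look at the last block's first three cycles separately too, as readjusting can inflate that baseline.
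- Their speed may compress the effect. If the 90 ms gap held through training, the costs are about 12.5% and 14%, which is hardly a difference. Repeat the analysis on log reaction times, and see whether their training curve flattens early, suggesting a floor.
- They may have traded accuracy for speed. This is less likely, as errors rose only slightly in both groups, but compare the increases.

I'd also count very fast responses, say under 100 ms, late in training, since these suggest anticipation, and plot slowing against recognition within each group. Avoid resting the argument on an unaware subgroup, which would be small and prone to regression to the mean. Label the new analyses as exploratory.

For now, you could write, "Pianists responded faster and showed greater explicit sequence knowledge, while both groups slowed when the sequence changed." If the cycle analysis shows quicker adaptation, that may be your more interesting result, though it could mean dropping old predictions rather than learning the new sequence. To test your coauthor's claim, you'd need a follow-up with a probabilistic sequence, which limits awareness, and a generation test with inclusion and exclusion instructions.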